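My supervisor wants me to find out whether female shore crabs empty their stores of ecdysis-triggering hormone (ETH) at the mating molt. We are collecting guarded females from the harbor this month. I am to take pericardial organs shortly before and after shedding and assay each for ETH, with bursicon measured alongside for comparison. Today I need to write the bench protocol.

Ordinarily I would calculate 1 − after/before and take steady bursicon as evidence of good dissection, but a torn organ would pass that test. Bursicon, like crustacean cardioactive peptide, extends throughout the organ. ETH clusters on the anterior and posterior bars, which I could easily miss in glassy, fragile molting tissue. My forceps could create an apparent loss of about 95%, and only a reference sharing those sites would reveal it.

After locating both peptides in double-stained whole mounts, I will make inspection of the bars compulsory before extraction. Anatomy alone will decide inclusion. I will log discards for each stage and express content per organ.

I also need whole and purposely trimmed organs from one stage to see what damage does. The real comparison will use intact organs only, with extras stained to distinguish empty terminals from missing ones. Closely timed bleeds, validated by HPLC co-elution with synthetic ETH, will test secretion.

Wherever intactness stays doubtful, I will list recovered amounts, flag tissue loss as an explanation, and withhold percentages.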